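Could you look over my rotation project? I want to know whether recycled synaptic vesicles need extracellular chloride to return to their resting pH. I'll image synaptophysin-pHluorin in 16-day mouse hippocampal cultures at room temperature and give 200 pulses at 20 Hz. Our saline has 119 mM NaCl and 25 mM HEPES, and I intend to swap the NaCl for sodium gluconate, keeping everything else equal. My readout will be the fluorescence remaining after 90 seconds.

In a gluconate bath, the amount of HEPES present during endocytosis limits how far glutamatergic vesicles reacidify. At 20–25 mM, their fluorescence levels off above baseline, whereas at 5 mM it comes all the way down. It also comes down in 25 mM HEPES with either methanesulfonate or normal chloride. Your design would therefore appear to show a chloride requirement, and keeping HEPES equal would not protect you from that mistake.

Start by making five solutions at pH 7.3. You need chloride and gluconate salines in 5 mM HEPES, and chloride, gluconate and methanesulfonate salines in 25 mM. For each substitution, replace all 119 mM NaCl with the sodium salt, leaving about 10.5 mM chloride from the other ingredients. The low-buffer gluconate and the methanesulfonate are the additions that matter most. Skip iodide, which leaves reacidification unchanged.

Change the bath shortly before each recording. Use a marker to pick out glutamatergic boutons, since the GABAergic ones reacidify normally after substitution and would dilute your effect. Normalise to the fluorescence at the last pulse and fit the level that each trace approaches. A single reading at 90 seconds can confuse a slow recovery with an incomplete one.

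Next, separate acidification from endocytosis. Just after the train, rapidly apply pH 5.25 saline containing 45 mM MES instead of HEPES. This darkens surface pHluorin and leaves the signal from newly retrieved vesicles. Fit its decay, with a quench of unstimulated boutons as your control. The time constant should be around 5 seconds in chloride and longer with both substitutes.

Should every low-chloride bath leave a plateau, check vesicle retrieval and free calcium before interpreting it. Otherwise, compare each substitute with its HEPES-matched control and credit chloride only with what appears in both low-buffer gluconate and methanesulfonate. Build the project around that slower acidification.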